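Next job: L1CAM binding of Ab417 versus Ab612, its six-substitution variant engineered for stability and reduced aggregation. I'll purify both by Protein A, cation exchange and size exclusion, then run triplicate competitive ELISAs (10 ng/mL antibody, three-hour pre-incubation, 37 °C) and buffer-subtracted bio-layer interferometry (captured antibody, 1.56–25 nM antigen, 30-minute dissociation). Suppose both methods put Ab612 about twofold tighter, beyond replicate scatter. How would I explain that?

Let's put the amounts on the board. At 10 ng/mL, IgG is about 67 pM, or 130 pM in binding sites. The antigen series suggests a nanomolar or tighter affinity. If the dissociation constant approaches the site concentration, antigen depletion matters in the ELISA, but that tends to compress a difference. With a rough off-rate of 0.0001 per second, equilibration has a half-time of two hours at most, and less as antigen rises, so three hours is broadly adequate.

Could Ab612 simply be the healthier preparation? Both antibodies go through three purification steps, ending with size exclusion, so we expect aggregates and fragments at a few percent. An ordinary IgG also loses little activity in three hours at 37 °C. More decisively, the antibody is the captured partner in interferometry. Inactive molecules lower the amplitude, while the rates depend on the surviving sites and the antigen concentration. Even a half-dead Ab417 preparation would not give a twofold kinetic shift, and any antigen concentration error is shared by both antibodies.

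Can we resolve the dissociation? Over 1,800 seconds, illustrative off-rates of 0.0001 and 0.00005 per second give losses of about 16% and 9%, which are distinguishable once buffer subtraction removes drift and capture leakage. Near 0.00001 per second, we would lose only 2% and distrust the fit, but drift would not explain the matching result from solution competition.

We would therefore read this as a real, modest affinity gain. Twofold corresponds to RT ln 2, about 0.4 kcal/mol, which six substitutions can easily supply through a slightly better contact, altered electrostatics or better preorganised binding loops. The fitted rates will show whether Ab612 binds faster, leaves more slowly or both. Assigning the gain to particular residues would take individual reversions, and we need not assume that improved stability itself caused it.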